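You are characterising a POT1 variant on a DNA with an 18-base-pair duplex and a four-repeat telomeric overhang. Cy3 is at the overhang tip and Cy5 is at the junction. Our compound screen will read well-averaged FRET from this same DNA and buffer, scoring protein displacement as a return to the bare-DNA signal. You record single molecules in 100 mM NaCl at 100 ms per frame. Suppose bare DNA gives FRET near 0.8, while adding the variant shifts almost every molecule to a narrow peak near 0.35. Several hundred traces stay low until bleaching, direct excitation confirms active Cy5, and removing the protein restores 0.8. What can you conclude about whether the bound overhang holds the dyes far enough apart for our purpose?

Bare DNA at 0.8 fits a four-repeat overhang folded compactly in sodium, bringing its tip near the junction. A reversible shift to 0.35 fits POT1 binding and opening that structure. The natural reading is that the bound overhang separates the dyes enough to give you a useful signal, so let us see what could make that reading fail.

A dead acceptor would give low FRET, but direct excitation shows that Cy5 is active. Permanent damage to the DNA would not reverse when you remove the protein. A misleading handful of molecules is also implausible when almost the whole population shifts and several hundred traces agree.

Protein binding near Cy3 could brighten it and lower the apparent efficiency. However, going from 0.8 to 0.35 changes the acceptor-to-donor ratio from four to about 0.54, roughly sevenfold. That is a lot to ask of donor enhancement alone. Changes in dye brightness or orientation may contribute, so I would not convert 0.35 into an exact distance, but those contributions should also reverse when the protein leaves.

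The strongest remaining objection is the 100 ms frame. The overhang could move rapidly between compact and extended shapes, and the camera would report their average as one narrow peak. You therefore cannot claim that the dyes stay continuously apart, or that the complex is rigid.

Would that undermine your screen? A plate reader averages over many molecules and over time, so any rapid excursions are already included in the value you measured. You need bound and free DNA to give different average signals, and you have seen that with the same construct and buffer. Faster recordings would not change the decision.

I would conclude, with high confidence, that the bound state gives sufficiently low average FRET for your purpose, most plausibly through greater average dye separation, and I would proceed with this construct. Put bare-DNA and protein-bound wells on each plate, at the screening concentrations and solvent level, to define the actual window. Then test hits against bare DNA, since a fluorescent or quenching compound could imitate displacement.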